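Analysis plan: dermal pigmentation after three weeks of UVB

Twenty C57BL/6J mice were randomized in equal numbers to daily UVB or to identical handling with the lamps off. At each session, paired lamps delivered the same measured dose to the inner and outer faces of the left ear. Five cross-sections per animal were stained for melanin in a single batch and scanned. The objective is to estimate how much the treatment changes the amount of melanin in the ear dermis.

The primary analysis will be a standard comparison of two independent groups. Face-by-face accounting becomes necessary when repeated UVB reaches only one side of the ear, since the shaded dermis can lose melanin and make a poor reference for the exposed side. In this design both faces received the same dose, so there is no shaded face, and the dermis will be analyzed as one compartment.

An analyst blinded to group will outline all dermis, excluding cartilage, epidermis and hair follicles, and apply a common threshold. Melanin-positive area will be expressed per millimeter of ear length so that thickening cannot dilute it. The five sections will be averaged to give one observation per animal.

The effect estimate will be the UVB group mean divided by the lamp-off group mean. Its 95% confidence interval will be obtained by resampling animals within each group. An interval lying entirely above 1 will be interpreted as an increase in dermal melanin. Individual animal values will be plotted beside the estimate.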